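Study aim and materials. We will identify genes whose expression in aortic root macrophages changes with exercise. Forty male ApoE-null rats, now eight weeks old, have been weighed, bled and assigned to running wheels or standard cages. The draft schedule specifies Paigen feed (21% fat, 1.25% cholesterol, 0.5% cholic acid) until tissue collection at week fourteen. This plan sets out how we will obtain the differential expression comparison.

First, replace the scheduled feed, because there may otherwise be no week-fourteen tissue. An entire ApoE-null cohort can die abruptly within a fortnight on it, apparently from lung edema, even though wild-type animals last months. A few knockouts will receive a lower-fat candidate for at least four weeks, with twice-daily respiratory checks and euthanasia for labored breathing. Findings differ between laboratories, so this local check is required. Any edema or emboli will disqualify the candidate, and we will use chow. Expression will then be compared between exercised and sedentary rats eating the same diet.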